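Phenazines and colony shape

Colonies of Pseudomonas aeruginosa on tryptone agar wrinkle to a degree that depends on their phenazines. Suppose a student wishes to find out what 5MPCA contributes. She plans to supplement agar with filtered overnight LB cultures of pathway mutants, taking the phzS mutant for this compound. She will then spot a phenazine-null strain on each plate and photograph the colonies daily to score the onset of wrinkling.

A supplement must be shown to contain the compound it represents. PhzS converts 5MPCA to pyocyanin, yet there is at least one P. aeruginosa strain whose phzS mutants leave no substantial 5MPCA in overnight LB supernatant. Unchanged wrinkling could then be mistaken for evidence that the compound does nothing.

The default source is E. coli constitutively expressing phzA-G, phzM and phzS frameshifted at T998. Grow it overnight in LB at 30 °C under plasmid selection, and filter the culture. The antibiotic carries over, so use a resistant test strain or omit selection, which reportedly reduces yield. Confirm that colonies grow on agar containing empty-vector filtrate.

Findings vary among laboratories, so measure before pouring plates. Grow the mutant and its parent in the intended medium alongside the producer, and examine early and overnight filtrates by LC-MS at m/z 239.0815. Red colour is only a rough guide.

If the mutant supplies substantial 5MPCA, the student can keep it, with phzM filtrate as the control. Otherwise, she should supplement her agar with verified producer filtrate.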